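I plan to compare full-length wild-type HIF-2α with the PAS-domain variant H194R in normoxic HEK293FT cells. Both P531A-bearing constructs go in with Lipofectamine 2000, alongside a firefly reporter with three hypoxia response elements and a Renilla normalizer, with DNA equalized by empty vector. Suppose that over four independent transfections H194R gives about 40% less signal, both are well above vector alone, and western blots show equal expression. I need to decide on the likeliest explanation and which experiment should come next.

The step your controls cannot see lies between making the protein and assembling it on DNA. A western blot counts misfolded or cytoplasmic HIF-2α along with the active pool, so equal bands could conceal a shortage of usable nuclear protein. That shortage would need to approach 40% or more to explain your result. It is possible, but less likely than a local interaction defect, since H194R retains substantial activity and accumulates normally, and the main nuclear localization signal lies far away.

P531A also leaves Pro405 and the FIH-regulated asparagine available for hydroxylation. However, both constructs share these distant sites, and equal abundance argues against differential degradation.

Residue 194 lies in PAS-A, which helps form the interface with ARNT, so the likeliest explanation is partial loss of function through weaker heterodimerization. I would next immunoprecipitate the two P531A proteins and blot for ARNT, normalizing to the HIF-2α recovered, then confirm with the reciprocal pull-down. Use nuclear extracts and blot the inputs, which also checks localization. I expect H194R to bring down less ARNT. If binding is unchanged, test binding to the hypoxia response element next.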